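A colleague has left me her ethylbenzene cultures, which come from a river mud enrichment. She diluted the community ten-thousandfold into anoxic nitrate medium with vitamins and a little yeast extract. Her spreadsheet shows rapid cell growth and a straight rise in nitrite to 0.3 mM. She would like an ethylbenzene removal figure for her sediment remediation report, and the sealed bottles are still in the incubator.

Nitrite records that nitrate was reduced, but it does not identify the electron donor. In such a dilute community, organisms living on yeast extract or vitamins could have made all of it before the hydrocarbon degraders became active. A stoichiometric conversion would count their activity as cleanup. My provisional wording will be "nitrate reduction observed, probably little or no ethylbenzene removed".

I am borrowing that expectation from benzene enrichments, so I need to test it here. Above all, I will measure ethylbenzene by gas chromatography against uninoculated bottles. I will also set up matching transfers without ethylbenzene, and others without the supplements. Similar nitrite without ethylbenzene would point to other donors.

Then I will plot nitrite formed against nitrate consumed for each bottle. With benzene, degradation can begin as nitrite slows and drops below the one-for-one line, so I will check whether ethylbenzene falls at a similar bend. Even afterward, converting background-corrected nitrite could understate removal. Her figure will come from the measured hydrocarbon loss.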